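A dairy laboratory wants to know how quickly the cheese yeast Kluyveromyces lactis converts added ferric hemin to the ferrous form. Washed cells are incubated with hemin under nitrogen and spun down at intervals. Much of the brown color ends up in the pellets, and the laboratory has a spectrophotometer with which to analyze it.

Hemin clings to cells, so it must be extracted. Alkaline pyridine does this and gives ferrous heme a peak at 557 nm. That peak reflects three terms:

Measured ferrous heme = heme reduced during incubation + heme reduced during extraction − heme reoxidized.

Only the first is wanted. Working anaerobically without ferricyanide minimizes the third. The second grows when the usual 40% pyridine touches cells, probably because damaged membranes leak reductants. It has no established correction, so it must be prevented. Signals stay fairly steady at 10–20%, even in alkali, which leads to this procedure:

1. Resuspend each pellet in 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes, then immediately spin out the cells.
2. Now that nothing remains to leak, reach 20% pyridine by combining 500 µL supernatant, 125 µL phosphate-buffered saline and 375 µL of 40% pyridine in 0.2 M NaOH.
3. Scan sealed, reduce fully with dithionite, and rescan.

Percent reduced is 100 × A557 before / A557 after, using baseline-corrected values. Its slope against incubation time gives activity.

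Evidence for 10% is limited, so try 10%, 20% and 40% on this species, keeping the lowest with steady readings and adequate recovery.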